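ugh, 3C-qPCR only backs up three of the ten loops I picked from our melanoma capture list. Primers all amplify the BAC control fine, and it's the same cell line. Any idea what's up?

My best bet is that some of the seven are weak or chance calls, and others are real but too modest for 3C-qPCR to resolve. The BAC shows that the primers work on abundant junctions, but says little about sensitivity in your 3C template.

1. The picks may be marginal. Check all ten for read counts, enrichment over expected, and support in each replicate and neighbouring fragments. If the three successes are the strongest, that's probably your answer. Choose replacements with broad, reproducible peaks.

2. The junctions may be too rare, especially over several hundred kilobases. Late, scattered Cts, around 35 or above, are inconclusive. Try 100 to 200 ng of template per reaction with a TaqMan probe, run a dilution series for inhibition, and make your standards with BAC template diluted in genomic DNA.

3. Local background may hide the peak. Within roughly 50 kb, everything ligates frequently. Test the target plus two or three flanking fragments on each side, correct for primer efficiency, and look for a local bump across three independent preparations.

4. The assay may be testing the wrong junction or a poorly cut site. If the enzymes differ or the calls were binned, check that your primers cover the peak fragment. Measure digestion by qPCR across the relevant sites, aiming for over 80%, and remake the template if it's low.

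5. Copy number changes or rearrangements may have inflated calls, which is plausible in melanoma. Check the loci against copy number and structural variant data for your line, and drop suspect ones. A product from undigested, unligated genomic DNA flags a rearrangement or mispriming, so run that control on the three successes too.

Start with the capture profiles and your raw Cts, since that needs no bench work. Late Cts suggest poor sensitivity, while solid Cts with equally high flanks suggest background. If convincing capture peaks still won't validate, switch to 4C-seq or a small Capture-C panel, ideally from the distal end, to see the whole local profile.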